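A seaweed chemist naturally assumes that what calcium precipitates from an extract is alginate. After mild extraction, however, the pellet includes other polysaccharides and salts, so its weight exaggerates the yield. Sugar analysis is needed to apportion it. An unselective step cannot identify what it captures.

**Exercise**

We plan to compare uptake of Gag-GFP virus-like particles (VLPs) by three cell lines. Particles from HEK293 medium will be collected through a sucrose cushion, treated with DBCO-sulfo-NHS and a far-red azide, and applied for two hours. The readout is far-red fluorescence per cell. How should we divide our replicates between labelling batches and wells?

**Solution**

An indiscriminate reaction supplies the readout, so bystanders will inflate it in every replicate. Amine labelling corresponds to the calcium, and co-purified extracellular vesicles to the other polysaccharides. We could measure vesicle uptake precisely and call it VLP uptake.

Despite their shared origin, vesicles can capture almost all this label, with only about 5% of VLPs detectably stained. Spend the first replicates testing that. Find the GFP-negative particle fraction, f, and blank-corrected dyes per particle, M. Label matched mock-transfection vesicles to obtain their value, E. If fE matches M within error, and imaging shows few GFP particles carrying dye, change the readout, for example to the Gag tag, before allocating any wells.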